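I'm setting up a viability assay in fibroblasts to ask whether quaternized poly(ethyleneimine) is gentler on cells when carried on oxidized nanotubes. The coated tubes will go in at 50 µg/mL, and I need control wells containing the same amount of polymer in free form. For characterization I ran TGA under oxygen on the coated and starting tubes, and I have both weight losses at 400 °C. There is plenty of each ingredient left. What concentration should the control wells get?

A dose taken straight from those weight losses could give your controls two or three times too much polymer, making the nanotubes look protective when they are not. In oxygen, the coated tubes apparently burn together with the polymer, even where the starting tubes are stable. The difference between your curves may therefore include nanotube carbon.

Set the dose from nitrogen content before you plate anything.

1. Remove unbound polymer and nitrogenous solvents by washing, then dry thoroughly.
2. Order replicate CHN measurements of the coated tubes, starting tubes and exact quaternized polymer, with the same counterion.
3. If the nitrogen gain stands clear of the noise, compute the polymer fraction f = (N_coated − N_starting)/(N_polymer − N_starting). This treats bound and free polymer as identical in composition.
4. Give the controls 50 × f µg/mL of polymer. A tubes-only control needs 50 × (1 − f) µg/mL.

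Please don't just divide the TGA figure by three. Early burning is inferred from few materials, and its extent may vary. You can verify f by subtracting the polymer in your supernatant and washes from what you added.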